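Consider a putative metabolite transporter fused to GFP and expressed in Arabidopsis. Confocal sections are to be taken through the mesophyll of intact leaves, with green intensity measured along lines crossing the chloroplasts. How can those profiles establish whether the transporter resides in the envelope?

The usual approach treats a green peak at each chloroplast edge as envelope protein. Its flaw is the assumption that chloroplast background must be red or evenly spread. In Nicotiana benthamiana protoplasts expressing aquaporin-GFP, the organelle's own fluorescence can peak at the edge in the green channel. The effect is established in that system, and Arabidopsis leaves need checking.

Begin with what the detector adds together at position x:

I(x) = G(x) + B(x).

Here G is GFP and B is background. If B can be ring-shaped, the shape of I cannot establish G. Nor can we assume that B is proportional to the red image, because its source, possibly chlorophyll, flavins or carotenoids, is unresolved. We need another measurement.

First, set G to zero. Image GFP-free leaves, grown and handled alike with any infiltration matched, at identical settings. Cover many cells from two preparations. This measures B whatever produces it. If control rims are absent or far weaker, standard imaging suffices. If they are similar, the profiles cannot support the assignment.

Second, resolve a doubtful rim in time. After a pulse, approximately,

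I(t) = a exp(−t/τ) + B(t),

where τ is the lifetime measured from unambiguous GFP. Test whether the rim contains that component. The protoplast settings for Leica FAST FLIM provide a starting point: a ×40 water objective, NA 1.1, 473 nm excitation, 493–550 nm detection and 10 line accumulations. No such component means no detectable GFP, with traces still possible.

Lacking that hardware, scan both spectra and try 482 nm excitation with 525–542 nm detection. This can yield clean images, though its advantage is unverified on a single microscope. Confirm that true GFP remains bright.

Finally, G could belong to neighboring cytosol or membranes, so locate it with markers. Assign the transporter to the envelope only when G is distinguishable from B and lies there.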